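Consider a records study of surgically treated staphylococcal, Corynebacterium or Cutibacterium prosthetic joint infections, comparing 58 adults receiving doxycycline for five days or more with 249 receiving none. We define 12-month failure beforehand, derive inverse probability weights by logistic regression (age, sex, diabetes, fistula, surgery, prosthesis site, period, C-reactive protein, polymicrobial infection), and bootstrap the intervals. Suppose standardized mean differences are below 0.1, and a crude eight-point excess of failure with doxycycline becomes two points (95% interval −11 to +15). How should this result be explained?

Your weights could be faulty if the logistic model missed curvature or interactions, but their job is to balance the groups, and standardized differences below 0.1 suggest they did. Similar means can conceal different tails, particularly for C-reactive protein. However, even a hidden ten-point imbalance in a feature that raises failure risk by twenty points would shift your estimate by only about two points, which is small beside your interval.

Requiring five days of doxycycline also gives treated patients some guaranteed failure-free time. Five days is little within twelve months, so this would matter mainly if treatment often began weeks after surgery. Nothing you describe indicates that, and the start dates would settle it.

The likeliest explanation is that doxycycline went to patients with a worse measured prognosis, and weighting removed the part of the crude excess attributable to that case mix. The remaining two points provide no evidence that doxycycline changes 12-month failure. They do not establish equivalence either: with only 58 treated patients, your data are compatible with anything from 11 points fewer to 15 points more failures, subject to the usual limits of adjusting only for recorded factors.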